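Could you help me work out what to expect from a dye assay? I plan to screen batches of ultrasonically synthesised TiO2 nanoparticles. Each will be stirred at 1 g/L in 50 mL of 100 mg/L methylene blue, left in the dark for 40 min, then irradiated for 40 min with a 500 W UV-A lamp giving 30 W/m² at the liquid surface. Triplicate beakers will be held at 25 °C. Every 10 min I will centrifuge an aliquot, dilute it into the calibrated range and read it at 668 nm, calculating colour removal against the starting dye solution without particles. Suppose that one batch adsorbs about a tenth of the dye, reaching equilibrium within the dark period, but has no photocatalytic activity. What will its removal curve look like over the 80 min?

Adsorbing a tenth of the dye takes the solution from 100 to about 90 mg/L. Because your reference is the starting solution without particles, that loss counts as colour removal. Once adsorption reaches equilibrium, further stirring at the same temperature removes no more.

Could the lamp bleach the dye by itself? The 500 W rating sounds large, but 30 W/m² over roughly 20 cm² delivers only about 150 J in 40 min, or roughly 0.4 mmol of photons, against about 16 µmol of dye. Methylene blue absorbs UV-A weakly, the TiO2 intercepts much of the light, and only a tiny fraction of excited dye molecules decompose. Direct bleaching should therefore be around a percent or less, comparable to your dilution error.

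The curve will rise from zero to about 10% during the dark period, probably fastest at the start, and level off by 40 min. It will then stay essentially flat at about 10% through to 80 min, with no new rise when the lamp comes on.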